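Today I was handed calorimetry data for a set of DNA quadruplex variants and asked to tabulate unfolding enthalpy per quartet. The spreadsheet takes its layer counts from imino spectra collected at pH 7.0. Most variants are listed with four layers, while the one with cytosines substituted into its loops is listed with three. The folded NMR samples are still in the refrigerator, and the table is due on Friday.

I need to check that denominator, because dividing by three instead of four inflates the answer by a third. Paired cytosines exchanging protons atop a quartet can silence its four iminos, and a colder run might not arrest them. The precedent is slim, so I'll test this sample. I'll step it through pH 4.5–9.4, including 5.0 and 5.8, without remelting. At fullest intensity, I'll divide one conformer's Hoogsteen imino area by four single-proton areas. I'll use that denominator only if the aromatic signals show the same fold and populations throughout.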